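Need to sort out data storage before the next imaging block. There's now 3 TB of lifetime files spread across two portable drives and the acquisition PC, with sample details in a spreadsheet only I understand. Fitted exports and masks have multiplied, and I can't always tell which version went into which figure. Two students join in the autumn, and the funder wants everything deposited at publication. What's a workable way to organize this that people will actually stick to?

Put everything on backed-up institutional storage and make that the only master copy. Ask for about 10 TB, with snapshots and an off-site backup. Copy all three sources, verify checksums, and only then remove duplicates. If there is no such service, use a NAS with cloud backup.

Keep three folders, called raw, analysis and figures. Raw is read-only, with one folder per session, named by date and initials, copied nightly from the acquisition PC. Each analysis run gets a new numbered folder holding its masks, fits, settings and software version. Each figure gets a short text file naming the runs behind it.

Replace the spreadsheet with a shared one that has a row per acquisition, dropdown fields and a tab explaining the columns. Include sample, condition, replicate, file path and the matching instrument response or calibration file, which you'll need for refitting.

Start with the next imaging block, and tidy old data only where it feeds a paper. If you can't trace a figure, regenerate it from raw. OMERO is worthwhile if your institution already runs it and it reads your lifetime format.

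The BioImage Archive suits a deposit this size, so borrow its REMBI metadata fields for your columns now. Before the students arrive, make a template folder and a one-page guide, then ask a colleague to trace one figure unaided.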